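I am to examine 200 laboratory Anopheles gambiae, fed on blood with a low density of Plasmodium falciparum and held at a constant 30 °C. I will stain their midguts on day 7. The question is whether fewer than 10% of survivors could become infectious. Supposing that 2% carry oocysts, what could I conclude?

I would be judging a finished process by an unfinished stage, and later losses make such counts too generous. Stem-cell biologists meet this when pancreatic progenitors carry the right markers yet yield few insulin-making cells. It happens in these mosquitoes too: conversion from oocysts to gland sporozoites, nearly complete in moderate warmth, drops to roughly 14% at 30 °C.

But that misleads me only if I need the actual infectious fraction, and I have been asked for a ceiling. Gland sporozoites come from oocysts, so later failure can only push the answer further below 10%. Four positives in 200 would give an upper 95% confidence limit near 5%. I will count midguts as planned and, given that result, report that the batch falls below the threshold.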